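You might read a faint pulldown band as a call for more bait. But when a DNA-bound transcription factor fishes partners out of nuclear extract, extra factor can reduce the catch, possibly because some comes loose and holds partners in solution. An essential ingredient can become a hindrance when supplied generously.

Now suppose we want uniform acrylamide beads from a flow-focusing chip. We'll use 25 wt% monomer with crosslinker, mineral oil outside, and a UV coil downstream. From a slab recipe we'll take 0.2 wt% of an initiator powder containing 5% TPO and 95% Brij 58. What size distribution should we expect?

Notice that nobody has tried a smaller dose, so side effects may already outweigh the benefit. Powder is our bait, and uniform beads are our catch, though the mechanisms are unrelated. Brij is a surfactant, and probably encourages jetting by lowering interfacial tension. I would suspect small, widely scattered sizes, for which we might wrongly blame the chip.

With N-acryloyl glycine, even 0.1 wt% can ruin uniformity, while 0.001 wt% cures 25 wt% monomer in about 20 minutes. For acrylamide, that needs checking. Dilute the powder tenfold at a time and take the lowest loading that gels. Keep the monomer concentrated, and illuminate for at least ten film gel times, starting near 20 minutes. Then size 100 beads from each recipe, looking for a narrower spread with less powder.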